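A control that produces some of the effect under study makes that effect look smaller.

When bacteria are tested for capture of non-infectious particles, particles lacking the target protein seem an ideal blank. Yet they can be stickier than the real ones, probably because their surface sugars bind bacterial proteins. Subtracting them understates capture.

Likewise, giving Chlamydia-infected cells fresh medium with a solvent control partly suppresses the histone marks caused by infection, possibly by resupplying the enzymes that erase them. A test compound then has less signal to reduce, and only untouched wells reveal the loss.

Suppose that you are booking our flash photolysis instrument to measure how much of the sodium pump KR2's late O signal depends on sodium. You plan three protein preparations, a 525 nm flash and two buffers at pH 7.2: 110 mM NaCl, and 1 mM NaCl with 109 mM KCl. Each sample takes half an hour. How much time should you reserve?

Before counting samples, ask whether your second buffer is really a blank. Its potassium could add signal as the sticky particles do, and, as with refeeding, nothing in the design would expose this. Subtraction would understate sodium's effect, while the remainder might be wrongly assigned to trace sodium or protons.

KR2 can transport potassium weakly, and this is the likeliest source of a small O signal that is barely present with 1 mM sodium alone. Findings vary between laboratories, so allow time to check.

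Reserve four and a half hours for nine samples. The added buffer should contain 1 mM sodium and the non-transported cation N-methyl-D-glucamine, at matching pH and ionic strength. Use it as the baseline for both others, and book a potassium titration at fixed sodium if KCl exceeds it. O can change size without altered transport, so arrange electrical recordings before reading a missing signal as proton pumping.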